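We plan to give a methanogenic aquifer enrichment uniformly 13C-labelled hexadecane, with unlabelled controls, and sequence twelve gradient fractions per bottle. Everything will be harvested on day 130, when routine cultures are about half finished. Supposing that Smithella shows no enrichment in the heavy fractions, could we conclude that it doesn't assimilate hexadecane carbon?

**Best answer**

You would be relying on one negative observation, timed from a different condition. That can't separate a process that never happens from one that hasn't happened yet. Some heme-binding proteins, for instance, seem inert in a prompt absorbance scan but give a binding peak hours later.

Day 130 could be your prompt scan, with Smithella dismissed before it has grown on the label.

Methanogenic cultures can use fully labelled hexadecane one to two months later than ordinary hexadecane. Nobody knows why, given how small normal isotope effects are. Monitor methane, allow up to 260 days, and harvest each treatment at half its theoretical yield. A negative becomes informative only when the labelled bottles have consumed substantial alkane and are compared with controls at similar conversion.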